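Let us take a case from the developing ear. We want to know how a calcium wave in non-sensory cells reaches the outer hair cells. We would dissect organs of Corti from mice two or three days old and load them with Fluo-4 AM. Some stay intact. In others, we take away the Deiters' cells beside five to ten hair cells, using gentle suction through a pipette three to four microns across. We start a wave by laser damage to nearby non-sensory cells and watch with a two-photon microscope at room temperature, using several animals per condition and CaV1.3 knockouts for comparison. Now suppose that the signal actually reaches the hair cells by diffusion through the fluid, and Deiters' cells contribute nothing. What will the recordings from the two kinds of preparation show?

If the messenger, presumably ATP, travels through the fluid, removing Deiters' cells leaves both its source and its route in place. The hair cells should still depolarise and admit calcium. So I imagine getting the wrong answer, with silent hair cells beside the gap persuading me that Deiters' cells are a relay, and ask what could have caused it.

The obvious step is suction. It might injure the hair cells, and neither intact explants nor CaV1.3 knockouts would reveal that. The knockout only shows that the signal depends on that channel. But to mimic a relay, injury would have to silence most exposed cells across several animals while leaving them looking healthy. Clearing supporting cells with a fine pipette is a standard way to expose hair cells for recording, and they generally remain excitable. Serious injury also tends to show as swelling, dye loss or persistently high fluorescence. I would expect an occasional casualty, with wholesale hidden failure unlikely.

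A subtler possibility is that ATP spilled during removal desensitises the hair cells' receptors. Spontaneous calcium spikes could continue, making everything look fine. However, that ATP is quickly diluted and hydrolysed, and receptors generally recover over seconds to minutes, so a recovery interval before imaging should leave little effect. A brief ATP puff at the end would check responsiveness directly. Opening the space could also dilute the wave's messenger somewhat, but it improves access to the hair cell membrane too, and I see little reason for so small a gap to abolish the response.

Under the stated assumption, I expect both preparations to show increased, coordinated hair cell calcium activity as the wave passes. Cells lacking their Deiters' neighbours should respond with broadly the same probability and delay as intact cells at the same distance from a comparable wave, perhaps with modest amplitude differences. Knockouts should retain the non-sensory wave but largely lack the hair cell spikes in both preparations.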